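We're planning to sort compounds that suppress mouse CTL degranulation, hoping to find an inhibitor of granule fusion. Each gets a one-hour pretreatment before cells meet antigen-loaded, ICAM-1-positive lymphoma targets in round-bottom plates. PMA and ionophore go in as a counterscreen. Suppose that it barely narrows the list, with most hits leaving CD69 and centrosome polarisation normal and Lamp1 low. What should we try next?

Best answer: Ask what else has to go right before your signal appears. An assay with an unstated prerequisite scores everything that misses it as inactive. Antibody staining of the copper pump ATP7A is like this: it shows the protein mainly when concentrated in the Golgi, so a plentiful but dispersed variant looks destroyed.

For you, the prerequisite is attachment. A compound that loosens it could leave fusion perfectly competent and still pass your counterscreen, inflating your list of fusion inhibitors. PMA and ionophore bypass TCR signalling, but the large secretory response to targets can still need integrins. Normal CD69 and polarisation don't exclude this, as both can survive loss of the integrin linker talin.

Retest each hit with drugs alone and with drugs plus targets. Include 10 µg/mL LFA-1-blocking antibody and its isotype, because results differ among labs and you need to see the dependence yourself. Prioritise compounds that reduce drugs-only Lamp1, provided vehicle controls rise clearly above background. For those that remove only the target increment, measure conjugation, ICAM-1 adhesion and pulling on DNA tension probes before calling any a fusion inhibitor.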